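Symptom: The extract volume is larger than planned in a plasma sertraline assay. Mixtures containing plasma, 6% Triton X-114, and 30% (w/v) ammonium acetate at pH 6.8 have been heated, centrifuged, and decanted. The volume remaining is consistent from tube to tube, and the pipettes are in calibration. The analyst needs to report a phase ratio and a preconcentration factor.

Likely cause: Aqueous liquid is still underneath the extract. With 20–30% ammonium acetate, the tube can hold an upper aqueous layer, a middle surfactant layer, and a lower aqueous layer. Decanting takes away only the first. The leftover liquid adds volume and salt, and it can do so very reproducibly.

Remedy: Use fresh preparations if solvent has already been added.

1. Heat a pilot plasma mixture to 60 °C and centrifuge it at 25 °C. Count the layers and identify the viscous one.
2. Decant the top layer and record its volume as Vupper.
3. If liquid lies below the surfactant, guide a microsyringe needle to the tube bottom and withdraw that liquid slowly. Record it as Vlower. This is the step that corrects the fault.
4. Spin again and remove any further aqueous liquid.
5. Measure the surfactant volume, Vs, and then dilute with ethanol.
6. Calculate the phase ratio as Vs/(Vupper + Vlower) and the theoretical preconcentration factor as Vsample/Vs. Specify whether Vsample is the plasma or the whole mixture, and allow for the ethanol.
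7. Assay both removed layers for lost sertraline.

Effect on earlier results: Preconcentration calculated after decanting alone is too low by a factor of 1 + Vlower/Vs. If the retained liquid equalled the surfactant in volume, the reported value would be half the correct one. There is no established lower volume to subtract, so measure it.

Prevention: Try 10% salt, which should leave the surfactant at the bottom of two layers for a modest loss of recovery relative to 20%. For a basic drug such as sertraline, raise the pH to about 10 before increasing salt. The evidence for these layer patterns is narrow, so inspect a new pilot whenever salt, surfactant, matrix, pH, or temperature changes.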